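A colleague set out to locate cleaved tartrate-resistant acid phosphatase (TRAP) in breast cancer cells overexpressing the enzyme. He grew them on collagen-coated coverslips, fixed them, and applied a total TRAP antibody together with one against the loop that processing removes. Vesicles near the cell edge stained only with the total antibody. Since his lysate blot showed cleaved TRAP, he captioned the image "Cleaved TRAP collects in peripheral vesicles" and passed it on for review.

Vesicles can stain for total TRAP without staining for the loop even in cells with no detectable cleaved TRAP. They may hold precursor with its loop hidden, so the caption is premature. He should find parental or mock-transfected cells showing only precursor on a reducing blot, then stain and image them exactly as before. If the mismatch remains, he should write "TRAP lacking an accessible loop epitope" and leave the isoform open. If it appears only in cells with cleavage, his reading gains support, and blotting isolated vesicles can confirm it.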